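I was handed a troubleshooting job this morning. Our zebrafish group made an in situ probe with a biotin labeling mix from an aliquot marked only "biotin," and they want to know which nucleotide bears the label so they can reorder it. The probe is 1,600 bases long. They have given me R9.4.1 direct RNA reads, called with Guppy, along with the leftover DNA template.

My first thought is to total the mismatches for each base, but what would a jump at U tell me? It could mean biotin-UTP. It could also mean biotin-CTP, because biotinylated C pushes most of its extra errors onto U, the shakiest call to begin with. Taking off a probe-wide baseline would leave me equally stuck.

So what I need most is the normal error rate at every position. I'll use that template to make three separate unlabeled probes and sequence them identically. For each site I'll compute mismatches / (matches + mismatches), then subtract the unlabeled mean there. Scatter among the three will tell me how much depth I need and what counts as noise.

Next I'll sort the sites and tally reference bases in the top and bottom 5%, about 80 each. I want a base that is commoner at the top than at the bottom or in the probe overall. I'll distrust it if it fades at other cutoffs or appears between unlabeled batches.

This approach has had little validation, so I'll also run a probe made with known biotin-CTP.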